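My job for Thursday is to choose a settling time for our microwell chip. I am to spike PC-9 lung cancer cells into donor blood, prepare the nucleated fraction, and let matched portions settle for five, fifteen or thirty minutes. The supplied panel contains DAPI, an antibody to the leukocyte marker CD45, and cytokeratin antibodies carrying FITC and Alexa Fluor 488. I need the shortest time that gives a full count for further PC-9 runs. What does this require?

Each count will come from cells that land in a well, stay through the washes and stain well enough to be scored. I want differences in landing, so I need a stain that finds most of what lands.

I remember that lung cancer lines with little cytokeratin are a problem here. Spiked into blood and read on a microwell chip, about nine-tenths of them go unscored with dye-conjugated cocktails. For those I would use unlabelled antibodies and a fluorescent secondary, which detects roughly half to three-quarters.

But I am using PC-9, and so are the runs that will rely on my answer. It is a lung line with abundant cytokeratin. Direct staining is adequate for it, and a secondary antibody brings no clear improvement.

So I will prepare replicate chips for each time from one well-mixed suspension, wash them identically and apply the supplied panel. I will count nucleated, cytokeratin-positive, CD45-negative cells at one fixed threshold, plot the counts against time, and choose the shortest time on the plateau.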